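Seeing a smooth muscle cell's maximal calcium response survive a kinase inhibitor, you might decide that the drug did nothing. Yet overall protein phosphorylation can be well down. The response probably needs only a small pool of kinase, and any outcome so easily satisfied can conceal damage upstream.

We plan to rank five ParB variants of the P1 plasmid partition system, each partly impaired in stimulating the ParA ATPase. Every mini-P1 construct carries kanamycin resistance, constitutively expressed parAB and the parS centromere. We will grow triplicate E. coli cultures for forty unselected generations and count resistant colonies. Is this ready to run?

This plan also judges a partial defect by a distant outcome, which may stay at its maximum.

| Role | Muscle | Plasmid |
|---|---|---|
| Weakened step | Phosphorylation | ATPase stimulation |
| Outcome | Calcium response | Retention |
| Possibly forgiving condition | Maximal stimulus | Genes beside centromere |

Impaired variants might therefore tie with wild type. That happens in the related mini-F system, even with a constitutive promoter. Its cause is unknown, so for P1 it remains a suspicion.

Add the arrangement that exposes mini-F defects. Supply each whole operon from a compatible low-copy vector to a parS plasmid lacking partition and killing genes. Establish that wild type stabilizes it and empty vector doesn't. Then select only for the supply vector, and compare mutant-to-wild-type loss ratios in both layouts. Hidden defects should appear as larger ratios with separate supply.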